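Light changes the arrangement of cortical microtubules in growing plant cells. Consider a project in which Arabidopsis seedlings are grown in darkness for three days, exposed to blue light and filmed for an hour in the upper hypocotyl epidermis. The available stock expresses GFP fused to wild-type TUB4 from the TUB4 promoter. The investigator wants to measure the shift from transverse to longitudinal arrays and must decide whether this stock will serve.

The suitability of a tagged tubulin depends on the organ being imaged. In roots, wild-type GFP-TUB4 stays largely cytosolic, and replacing Thr166 with alanine is the way to obtain clear filaments. The hypocotyl, however, belongs to the shoot, where the wild-type fusion incorporates into microtubules. The existing stock is therefore appropriate, and rebuilding it would cost months unnecessarily.

Begin by confirming that upper hypocotyl cells show distinct filaments over a low background, and that these coincide with an independent microtubule label. Compare growth and cell-file twisting with untransformed seedlings, because some markers cause helical growth.

Mount the seedlings under a safelight and record the first image promptly, since the light used to excite GFP is itself blue. Collect cortical stacks at fixed intervals, measure filament angles relative to each cell's long axis, and plot the angle distribution over time. Summarise the cells within each seedling before comparing seedlings, because neighbouring cells are not independent replicates.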